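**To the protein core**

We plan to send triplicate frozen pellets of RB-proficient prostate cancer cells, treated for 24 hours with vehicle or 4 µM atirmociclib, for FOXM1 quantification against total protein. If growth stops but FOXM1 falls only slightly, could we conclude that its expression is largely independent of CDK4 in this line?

**Reply**

Not yet, because one strong treatment would be standing in for the loss of one enzyme. Anything else that it disturbs enters the same subtraction. In autophagy assays, prolonged inhibitor exposure shifts reporter counts even in cells incapable of autophagy, possibly through unrelated processes.

Your drug may also reach CDK1 or CDK2, leaving FOXM1-rich cells in G2/M, and you would then underestimate CDK4's contribution.

Atirmociclib can suppress E2F-regulated proteins at middle doses yet allow a partial rebound at 4 µM, probably for this reason. Please review its whole CDK profile and send a twofold dilution series, with fixed cells for DNA content. Test growth in an RB-deficient line as well. Judge FOXM1's dependence on CDK4 only at doses that give G1 arrest and largely spare that line.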